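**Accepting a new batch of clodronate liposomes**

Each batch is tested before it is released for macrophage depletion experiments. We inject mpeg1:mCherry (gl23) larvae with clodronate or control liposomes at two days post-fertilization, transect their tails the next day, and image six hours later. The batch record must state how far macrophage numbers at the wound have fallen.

1. Use offspring of a cross to mpx:GFP (i114) that inherit both reporters. Some neutrophils express the gl23 label, and clodronate liposomes largely spare neutrophils, so counting everything red can make a good batch look weak.
2. Image both channels through the entire tail. Include single-reporter siblings so that thresholds exclude bleed-through.
3. Count from the end of the vascular loop to the wound margin, which keeps larvae comparable.
4. Sort cells into red-only (R), green-only (G) and evenly double-labeled (D), working plane by plane to separate touching cells. Leave red cells with green inclusions in R, because macrophages engulf neutrophil debris.
5. Calculate depletion as 1 − (mean treated R / mean control R). Record G + D as neutrophils. Including D among macrophages could make complete depletion look only about three-quarters effective.
6. Log D/(R + G + D) for both groups. That rough expectation rests on limited evidence, and overlap differs between lines and injuries.
7. Recheck borderline batches with a csf1r reporter for independent confirmation, ignoring its labeled pigment cells.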